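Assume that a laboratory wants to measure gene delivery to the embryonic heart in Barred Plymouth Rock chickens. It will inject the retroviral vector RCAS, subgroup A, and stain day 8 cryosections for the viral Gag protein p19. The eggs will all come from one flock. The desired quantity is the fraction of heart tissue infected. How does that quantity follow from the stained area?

Most people would divide stained area by total area. But stained area equals infected area plus any uninfected area that also stains. That second term is real in White Leghorn heads from some certified pathogen free flocks, at days 6 and 11. Whether it extends to Plymouth Rock hearts is unsettled. If it does, the ratio overstates delivery.

Uninjected embryos reveal the second term alone. If a fraction f of embryos has it, the chance that n controls all miss it is (1 − f)^n. For f = 0.3, two controls miss it about half the time, and eight about 6% of the time. For f = 0.1, even eight miss it about 40% of the time, so isolated findings need independent confirmation.

Therefore stain every fifth 10 μm heart section from about eight uninjected day 8 embryos, with infected and secondary-only controls. If all are blank and the controls work, use the ratio for recurring patterns. Otherwise, adopt a flock that passes, or a marker shown to label infected hearts while sparing the uninjected Gag-positive patches.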